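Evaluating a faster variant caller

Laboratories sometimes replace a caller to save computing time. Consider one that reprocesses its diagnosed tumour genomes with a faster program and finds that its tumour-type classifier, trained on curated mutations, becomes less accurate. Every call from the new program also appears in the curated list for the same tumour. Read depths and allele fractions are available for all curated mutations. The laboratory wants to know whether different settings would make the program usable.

When a new pipeline adds unfiltered false calls, a single recurring artefact can explain most of the lost accuracy. In this example the new calls are a subset of the curated ones, so nothing has been added. The loss comes from missing mutations, and a standard sensitivity analysis is appropriate.

Begin by calculating sensitivity for each tumour as the number of calls recovered divided by the number curated. Break this down by allele fraction, depth, substitution class and genomic region to see what is being missed.

Next, randomly thin each curated list to the size of the new list and score it with the unchanged classifier, averaging several draws. If accuracy falls by a similar amount, the smaller number of mutations is a sufficient explanation. If the thinned lists perform better, the program is selectively missing informative mutations.

Finally, adjust the detection thresholds responsible, keeping quality filtering in place. Check sensitivity, precision, classification accuracy and running time on tumours not used for tuning, and adopt the program only if these meet the laboratory's requirements.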